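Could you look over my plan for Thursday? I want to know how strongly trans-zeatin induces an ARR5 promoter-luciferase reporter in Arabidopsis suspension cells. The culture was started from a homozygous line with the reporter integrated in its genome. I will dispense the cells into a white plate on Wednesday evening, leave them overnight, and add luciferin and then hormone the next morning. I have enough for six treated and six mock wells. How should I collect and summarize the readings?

A cytokinin reporter makes some luciferase without hormone, and any induction is measured on top of that background. This becomes a problem in freshly transfected suspension protoplasts, where enzyme probably accumulates from the new plasmid overnight and hides most of the response. Those cells should get luciferin about 6 hours after transfection and hormone an hour later.

Your reporter, however, is integrated in the genome. No plasmid delivery starts a buildup on Wednesday evening, so that schedule does not apply. Keep your overnight settling period.

On Thursday, add D-luciferin equally to all twelve wells and record until the baseline is steady. Check that the two groups agree, then give trans-zeatin to six wells and matching solvent to the others. Resume reading immediately, every 5 minutes, for long enough to follow the rise and decline.

Calculate the area under each curve over the same period after treatment. Report the mean treated area divided by the mean mock area, the difference between those means, and the variation among replicates.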